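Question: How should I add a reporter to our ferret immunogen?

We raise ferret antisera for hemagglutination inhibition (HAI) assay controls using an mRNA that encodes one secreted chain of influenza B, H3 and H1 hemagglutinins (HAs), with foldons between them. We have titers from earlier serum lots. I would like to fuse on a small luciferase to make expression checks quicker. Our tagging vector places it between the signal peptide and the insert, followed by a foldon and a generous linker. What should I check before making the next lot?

Best answer: Move the luciferase to the C-terminus before you build anything. Your vector puts a folded domain ahead of B HA, an arrangement that can depress HAI against B and sometimes against the H3 behind it. The foldon and generous linker are no guarantee against this, and a bright supernatant cannot tell you whether the HAs will raise good antisera.

I would proceed this way.

1. Build signal peptide, B, H3, H1, luciferase. The A HAs can stay downstream. Should you ever need another B HA, start a second chain with it and put an A HA behind it.
2. Keep the ectodomains whole, with a foldon and flanking glycine-rich linkers at each junction. There is no need to remove foldons just because you now have three.
3. Use a long linker after each foldon, with 37 residues as a reasonable default. Spend little time on this or on membrane anchoring, since order matters more.
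4. Blot the culture supernatant to verify that the entire chain is secreted. A cleaved reporter could still glow.
5. Immunize a concurrent control group with the untagged fusion. Luciferase is an unfamiliar partner, so include the front-tagged version too if you can justify the animals.
6. Titrate each ferret's serum against B, H3 and H1, including strains whose junctions you never touched.
7. Work out d = mean log2 titer with the tag minus mean log2 titer without it. Report the geometric mean titer ratio as 2^d. If the confidence limits for d are L and U, the ratio's interval runs from 2^L to 2^U.

If the tag costs potency, leave the HA fusion alone and co-formulate the reporter as another mRNA, accepting that it then reports only delivery.

Support for this order is thin, coming from mice and a single B/Victoria strain. Ferrets and luciferase are both extrapolations, so your control group will have to tell you the size of any effect.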